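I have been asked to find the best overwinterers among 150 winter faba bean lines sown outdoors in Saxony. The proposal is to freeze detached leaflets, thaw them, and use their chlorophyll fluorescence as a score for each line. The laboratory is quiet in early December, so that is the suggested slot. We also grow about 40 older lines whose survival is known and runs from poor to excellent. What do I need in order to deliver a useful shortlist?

I should run the 40 older lines twice, in December and in the second half of February, before committing the rest to a date. My concern comes from wheat and triticale in our region. Their leaves are mostly poor predictors of survival until February, even when there has been plenty of frost, possibly because the photosynthetic membranes only slowly acclimate to the level of the whole plant. Beans need not follow that calendar, but a convenient December slot could cost me good lines.

I will use ten undamaged leaflets per line, with the same freeze, thaw and dark adaptation each time. For each date I will correlate mean trapping, electron transport and active reaction center density per cross-section with known survival. Even the February cereal correlations only run from about 0.4 to 0.8, so I will plan for a generous shortlist.

The 150 lines get screened at the time that ranks the older lines adequately. If both dates disappoint, I will build the shortlist from whole-plant freezing and regrowth.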